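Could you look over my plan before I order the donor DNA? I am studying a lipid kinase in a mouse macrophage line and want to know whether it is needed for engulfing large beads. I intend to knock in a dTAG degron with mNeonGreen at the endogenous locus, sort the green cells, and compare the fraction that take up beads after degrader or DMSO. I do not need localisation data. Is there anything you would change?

Drop mNeonGreen and fuse only a linker, the degron and HA. A fluorescent fusion can weaken the kinase enough that DMSO cells already engulf poorly, erasing your difference even though degradation works and less demanding phenotypes respond.

Sort on transient fluorescent Cas9 instead, then clone, genotype and confirm depletion by HA immunoblot.

The evidence on tag size is limited, so test parent and tagged cells with your beads, with and without degrader, in three biological replicates. Look for 1 − (tagged DMSO/untreated parent) near zero and no degrader effect on the parent before interpreting the knockdown.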